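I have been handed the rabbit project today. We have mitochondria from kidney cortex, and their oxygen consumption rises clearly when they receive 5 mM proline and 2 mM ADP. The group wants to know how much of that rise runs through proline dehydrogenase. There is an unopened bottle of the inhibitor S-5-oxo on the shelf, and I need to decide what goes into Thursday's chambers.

Sensitivity to S-5-oxo varies with the tissue. At 10 mM, it slows proline respiration in mouse liver mitochondria but barely touches kidney, whereas tetrahydro-2-furoic acid (THFA) inhibits both. An unchanged rabbit trace therefore would not exclude the enzyme. I will start with THFA at 2, 5 and 10 mM, keeping proline at 5 mM because they compete. If I try S-5-oxo too, mouse liver will be my positive control. The evidence is limited and comes from mice, so I will also check enzyme inhibition at those doses in permeabilized rabbit mitochondria.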